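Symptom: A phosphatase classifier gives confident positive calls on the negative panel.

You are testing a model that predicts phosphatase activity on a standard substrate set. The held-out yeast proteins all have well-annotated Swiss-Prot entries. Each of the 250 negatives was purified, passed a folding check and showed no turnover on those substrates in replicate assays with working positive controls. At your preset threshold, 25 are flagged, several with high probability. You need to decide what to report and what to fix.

Count the 25 calls as false positives and report a rate of 25/250, or 10%. The negatives were tested for the activity that the model predicts, so the usual reading holds.

A different response is needed when proteins are labeled negative merely because their records have no EC number or catalytic-activity annotation. Such sets can hide real enzymes, which tend to inflate the rate, and they should be graded by their remaining annotations first. Your labels came from the bench, so that cause is absent and regrading is unnecessary.

Proceed as follows.

1. Confirm that predictions and assay records are joined to the correct identifiers, and that the model scored the same sequences that were purified.
2. State the counts and the threshold with the rate. The 95% Wilson interval is roughly 7% to 14%. If many panel members are close homologs, bootstrap over sequence clusters to obtain the interval.
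3. Give recall on the positive panel at the same threshold, so that readers can see both kinds of error. Name the substrates and assay conditions to which the figures apply.
4. Inspect the flagged proteins for shared features, such as a phosphatase-like fold with altered catalytic residues. Use any pattern to diagnose the model, and keep these proteins in the calculation. A high probability or an enzyme-like family name does not overturn the assay.
5. If 10% is too costly for your application, choose a stricter threshold on separate validation data and check how much recall you lose. You can also retrain with verified inactive relatives of phosphatases drawn from outside the test panel.
6. Evaluate the revised model on untouched proteins. Once these 25 errors have guided your changes, the original panel is likely to give an optimistic estimate.

Until that new evaluation is done, 10% remains the figure to quote.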